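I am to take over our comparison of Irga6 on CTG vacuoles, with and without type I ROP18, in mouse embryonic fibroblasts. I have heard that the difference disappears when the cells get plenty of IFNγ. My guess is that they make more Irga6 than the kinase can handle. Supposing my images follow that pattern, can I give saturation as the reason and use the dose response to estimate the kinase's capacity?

The pattern itself is solid. In this system, active ROP18 thins the Irga6 coat most at 0.3 U/ml, and the difference is undetectable above about 3 U/ml.

My explanation is unproven, so I can't state it as the cause. Excess Irga6 might swamp the kinase, but ROP18 might instead need partners from a virulent strain to stay effective. Either could produce the same curve, so a capacity estimate would assume the very thing in question. Nor should I write that the kinase stops working, because ROP18-dependent phosphorylation of Irga6 is still visible at 200 U/ml.

Fortunately, the design doesn't depend on the mechanism. I'll titrate from 200 down to 0.3 U/ml and base my conclusion on the bottom dose, comparing active ROP18 with D394A and empty vector, all in CTG. I'll quantify around 40 vacuoles per condition alongside the positive count, since dim coats still pass as positive.

I will report the dose dependence as a finding, mention saturation as one possibility, and leave out the capacity estimate.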